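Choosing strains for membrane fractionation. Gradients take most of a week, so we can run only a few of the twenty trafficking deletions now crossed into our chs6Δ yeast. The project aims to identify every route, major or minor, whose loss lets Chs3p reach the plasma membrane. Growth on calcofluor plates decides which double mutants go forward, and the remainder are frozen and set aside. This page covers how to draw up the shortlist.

1. Shortlist on synthetic complete plates containing 50 µg/mL calcofluor, since the same dose on YPD can discard minor routes.
2. Include 70 mM potassium phosphate, pH 7.0, to prevent dye precipitation.
3. Do not substitute YPD at 100 µg/mL, which can waste gradients on sensitive strains that gained no chitin.
4. Verify that a known weak suppressor registers, because these conditions are established only in YPH499.
5. Keep strains showing repeatable, dye-dependent inhibition relative to chs6Δ, and confirm increased chitin before fractionating, as sensitivity alone proves no restoration.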